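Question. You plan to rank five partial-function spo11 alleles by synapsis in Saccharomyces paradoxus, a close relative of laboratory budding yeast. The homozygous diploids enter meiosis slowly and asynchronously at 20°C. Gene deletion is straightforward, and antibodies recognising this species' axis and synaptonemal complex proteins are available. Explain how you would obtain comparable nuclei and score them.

Model answer. Asynchrony invites holding cells at one stage until all have arrived. That places a long delay before the measurement, and a defect can shrink during a delay because the underlying processes continue. In the larval fly gut, for example, fat trapped by a block on membrane traffic is conspicuous at six hours but largely gone after a day, possibly because uptake fails as well.

Here the delay would come from deleting NDT80, and the vanishing defect would be poor synapsis. In S. cerevisiae, prolonged arrest moves some severe hypomorphs from rare partial complexes to some synapsis in almost all nuclei, probably by allowing more breaks. It barely helps others, so it can reorder them. In S. paradoxus, this is a suspicion, which comparing arrested and unarrested cultures would test.

I would therefore rank the alleles in NDT80 cells at a constant 20°C. I would run a time course for each, confirm that Red1 marks prophase in this species, and harvest when Red1-positive nuclei and synapsis peak. Among at least 100 Red1-positive nuclei, I would report the fraction with two or more Zip1 lines, checking that adjacent time points give the same ranking.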